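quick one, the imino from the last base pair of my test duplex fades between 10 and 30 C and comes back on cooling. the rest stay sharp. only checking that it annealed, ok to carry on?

Yes, carry on. That's normal end fraying: the terminal pair opens more as you warm it, so its imino exchanges with water and fades. The sharp internal iminos show that the duplex has annealed. If you ever need the terminal signal, record at 5 to 10 °C.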